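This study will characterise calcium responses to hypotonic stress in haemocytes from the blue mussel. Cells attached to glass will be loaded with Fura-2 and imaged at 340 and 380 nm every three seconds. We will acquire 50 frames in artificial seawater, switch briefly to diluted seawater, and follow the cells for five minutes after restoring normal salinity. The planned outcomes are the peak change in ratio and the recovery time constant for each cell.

We will first fit D(t) = a·exp(−bt) to the pre-stimulus ratio alone and extrapolate it to correct the whole recording. The fit will use the mean over the cell-covered field in aligned, background-subtracted images, and b may take either sign. Each cell's trace will become Rc(t) = R(t)·D(0)/D(t).

This is needed because the two wavelengths can lose intensity at unequal rates. With a fixed baseline, the resulting trend would be read as faster or slower recovery. Late frames will be excluded from the drift fit because stressed cells may retain elevated calcium.

After correction, we will subtract each cell's resting mean, discarding values beyond two standard deviations. We will measure the peak A at time tp, fit A·exp[−(t − tp)/τ] and inspect the residuals.

We do not yet know the size or direction of drift in these cells, so both will be reported. Baselines and unresponsive cells must be flat after correction, and outcomes will be recomputed across the uncertainty in b. Recordings with spontaneous baseline activity will be excluded.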